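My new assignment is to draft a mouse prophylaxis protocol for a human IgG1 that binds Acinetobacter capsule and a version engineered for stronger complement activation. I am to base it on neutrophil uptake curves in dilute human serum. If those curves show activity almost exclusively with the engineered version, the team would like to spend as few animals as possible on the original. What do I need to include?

I cannot write off the original from those curves. One anti-capsular IgG1 against pneumococcus looks similarly weak, yet works in mouse serum and protects mice, roughly equaling its mutant at three times the dose. That may or may not carry over to Acinetobacter, so I need to check. Before committing to numbers, I will titrate our pair with human neutrophils in recipient-mouse serum, beginning at 2.5%, and plan for a smaller advantage if they draw closer. Either way, my protocol will include the original at the matched dose and at threefold that dose.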